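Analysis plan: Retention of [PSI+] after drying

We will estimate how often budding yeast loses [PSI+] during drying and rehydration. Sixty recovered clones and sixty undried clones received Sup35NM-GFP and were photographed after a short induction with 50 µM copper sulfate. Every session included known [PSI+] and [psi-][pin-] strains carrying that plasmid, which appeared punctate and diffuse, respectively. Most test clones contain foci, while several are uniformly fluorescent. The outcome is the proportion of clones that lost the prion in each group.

Uniformly fluorescent clones will be scored as [psi-] in the usual way. That interpretation is unsafe when Sup35NM is tagged with mCherry, which often leaves prion-bearing cells looking diffuse, probably through the release of soluble fluorescent cleavage products. Our tag is GFP, and the same construct displayed existing aggregates in the positive strain at every session. The images can therefore be analyzed as collected.

An observer unaware of treatment will divide the number of cells with foci by the number of fluorescent cells for each clone. Clones will be classified against the two reference strains from their own session, and intermediate clones will be restreaked and scored again. Rings and rods will occupy a separate column because they suggest newly formed aggregates in [psi-][PIN+] cells. As routine confirmation, apparent losses and a sample of retaining clones will be examined for SDS-resistant Sup35 by semi-denaturing agarose electrophoresis.

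For each group, we will report [psi-] clones divided by all classified clones, with a 95% binomial confidence interval. Fisher's exact test will compare the groups.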